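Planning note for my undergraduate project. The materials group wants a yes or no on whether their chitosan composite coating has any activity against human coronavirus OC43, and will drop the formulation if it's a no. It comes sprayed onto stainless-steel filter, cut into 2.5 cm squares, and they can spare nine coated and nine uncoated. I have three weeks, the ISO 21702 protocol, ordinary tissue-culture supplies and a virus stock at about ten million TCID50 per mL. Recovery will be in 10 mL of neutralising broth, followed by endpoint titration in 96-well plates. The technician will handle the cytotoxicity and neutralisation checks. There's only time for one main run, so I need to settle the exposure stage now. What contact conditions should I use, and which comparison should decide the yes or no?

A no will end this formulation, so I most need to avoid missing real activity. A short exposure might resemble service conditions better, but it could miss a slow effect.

A long one gives the steel more time to act as well. I have no evidence that my uncoated control is inert, and if it removes virus, a working coating could look no better. Comparing with time zero would reveal a loss, but I need plastic held for the same period to separate the metal's effect from ordinary decay.

Nothing in my protocol predicts which exposure avoids this. The answer is empirical and specific to this pairing: steel filter can remove several logs of OC43 in a day of wet contact, while a few hours of drying leaves it about level with plastic.

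I'll therefore use 75 µL per square, dried uncovered in the safety cabinet for about three hours. That is 750,000 TCID50, or at most 75,000 per mL of broth. Three squares of each type will be recovered immediately and six after drying, with matching plastic dishes. Since filter is porous, I'll first check with medium that the drop stays on it.

If steel remains within about half a log of plastic and well above detection, coated versus uncoated decides. I'll call yes if the reduction's 95% confidence interval excludes zero, and otherwise report no detectable activity with its upper bound. If the steel fails that check, I won't report a no.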